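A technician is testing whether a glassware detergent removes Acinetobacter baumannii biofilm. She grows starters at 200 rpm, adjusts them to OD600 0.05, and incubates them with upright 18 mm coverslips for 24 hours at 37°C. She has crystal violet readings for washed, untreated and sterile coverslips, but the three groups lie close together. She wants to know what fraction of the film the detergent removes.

Each reading arises from cells that leave the starter, attach to glass, build a film and bind dye, on top of some background staining. With untreated reading U, treated reading T and blank B, the fraction removed is (U − T)/(U − B). When U barely exceeds B, small errors swing this fraction widely, so she needs more untreated biofilm.

That biomass depends on both the number of cells added and their condition. Adjusting OD controls only the number. Cells from an unshaken starter go on to make much more biofilm, possibly because quorum-sensing signals accumulate in still cultures, although that explanation has not been tested directly.

It follows that she should change the starter. She should grow a fresh colony in low-salt LB for about 24 hours at 37°C without shaking, mix at harvest, and dilute straight to OD600 0.05. The starter volume is 0.05 × final volume / measured OD.

To measure the gain, she can compare U − B for at least three static and three shaken starters of equal age. All detergent comparisons should then use static starters.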